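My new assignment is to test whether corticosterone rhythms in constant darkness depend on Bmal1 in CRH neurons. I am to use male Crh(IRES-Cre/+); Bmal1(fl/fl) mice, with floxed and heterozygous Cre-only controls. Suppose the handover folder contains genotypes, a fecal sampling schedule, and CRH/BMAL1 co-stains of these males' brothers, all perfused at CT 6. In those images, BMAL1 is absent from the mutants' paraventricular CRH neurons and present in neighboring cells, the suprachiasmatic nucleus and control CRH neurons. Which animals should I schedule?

Most people would simply run the heterozygous mutants against their controls, and here I agree.

That choice goes wrong when deletion is assumed from the genotype or a viral reporter. One Crh-IRES-Cre copy can leave BMAL1 in the paraventricular CRH neurons of floxed males, and it can take two to remove it and blunt the hormone rhythm. Results differ between labs, so each colony needs its own stain.

The folder supplies that stain. It shows loss of the protein in the right neurons, in males of my genotype, from my colony. Matched perfusion times rule out the daily BMAL1 cycle as the explanation, and the positive neighboring cells show that the staining worked. One copy is enough in these mice, and a second would only add breeding and possible knock-in effects.

I will schedule the heterozygous mutants and both control groups. After at least a week of habituation in a light cycle and 24 hours of darkness, I will collect feces every four hours for three days and compare individual amplitudes and peak times.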